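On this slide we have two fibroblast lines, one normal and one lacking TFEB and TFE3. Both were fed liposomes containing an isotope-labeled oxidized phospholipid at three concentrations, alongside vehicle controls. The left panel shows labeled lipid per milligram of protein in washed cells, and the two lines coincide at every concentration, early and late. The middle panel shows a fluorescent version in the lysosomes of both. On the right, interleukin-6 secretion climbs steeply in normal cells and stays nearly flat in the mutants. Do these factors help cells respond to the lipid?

Whenever a trafficking mutant ignores something it has to swallow, ask whether it swallowed it. Fibroblasts missing these two factors can take up less from the medium even when well fed. If that happens, equal concentrations in the dish give unequal amounts in the cell, and you must find a dose for each line that evens them out. Different labs get different answers about this deficit, so test it in whatever cells you use.

Now look back at the left panel. That is the cargo itself, and the amounts agree. They agree early, before differences in breakdown could have much effect, and they still agree at the end. The middle panel tells us it reached the right compartment. We can go ahead with the ordinary comparison at equal doses.

First, express secretion per milligram of cell protein, and look at viability, since dying cells can distort a cytokine measurement.

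Second, subtract each line's own vehicle value. That keeps a difference in resting secretion from being counted as a response.

Third, fit response as genotype plus dose plus genotype times dose, using independent experiments as your replicates. The interaction asks whether secretion rises less steeply in the mutants. Report it with its confidence interval.

Fourth, see whether the lipid actually activates these factors in normal cells. Stain for their movement into the nucleus, and measure some target genes. If neither changes, the claim that they mediate the response gets weaker.

Fifth, put the factors back and see whether secretion returns, which guards against a peculiarity of one clone. Carry the lipid measurement along for that new line, so you know what the rescue restored.

So what can we say today? Both lines received the lipid, and only one responded strongly. If the statistics bear that out, the straightforward reading stands, and the data support a role for these factors after uptake.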